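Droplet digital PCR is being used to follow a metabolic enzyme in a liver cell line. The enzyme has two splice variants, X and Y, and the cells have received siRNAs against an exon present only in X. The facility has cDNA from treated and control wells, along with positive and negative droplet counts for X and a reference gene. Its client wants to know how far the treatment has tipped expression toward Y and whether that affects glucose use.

Templates enter droplets approximately at random. If a fraction p of droplets is positive, the mean number of copies per droplet is −ln(1 − p). Dividing by droplet volume gives concentration, and dividing by the reference concentration corrects for input.

Let the normalized control amounts be x and y. Treatment changes them to Tx and Sy, so the balance becomes (T/S)(x/y). Counts for X supply only T, however precise they are.

Substituting 1 for S assumes that a transcript without the target exon cannot respond. Yet such siblings often change reproducibly, upward for some siRNAs and downward for others, generally less than the target does. If Y rises, the substitution understates the skew. If Y falls, it exaggerates selectivity. This happens in the cells, before any droplets form, so Y must be counted too.

First, transfect preferably four siRNAs per variant individually, alongside a pool against both and two independently transfected non-targeting controls. Carry out three independent rounds.

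Second, count X, Y, a common exon and the reference in every sample. Divide each normalized amount by its control value, and report T, S and T/S for each siRNA. Regard a change in Y as real when it recurs and exceeds the variation among controls.

Third, check the accounting. The total changes from x + y to Tx + Sy, so the common exon's relative level should be near fT + (1 − f)S, where f = x/(x + y).

Fourth, keep siRNAs that lower X both absolutely and relative to Y, even if Y moves. Classify similar losses of both as whole-gene knockdown.

Finally, plot glucose use against T, S and T/S. An effect that holds whether Y rises or falls, and differs from that of silencing Y, best supports a role for X.

Evidence for these shifts comes from few genes, and their cause is unsettled. Only these measurements will show whether Y moves here, and how far.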